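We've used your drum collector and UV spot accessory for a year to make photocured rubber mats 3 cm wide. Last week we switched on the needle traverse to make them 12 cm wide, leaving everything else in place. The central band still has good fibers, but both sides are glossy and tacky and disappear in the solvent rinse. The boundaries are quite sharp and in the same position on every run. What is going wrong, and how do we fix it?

Almost certainly, your UV spot still covers only the original central band. The traverse now lays fibers outside it, where they stay uncured, flow into a glossy film and dissolve in the rinse. The sharp, fixed boundaries mark the edges of the light.

To confirm this, turn off the high voltage, tape fluorescent white paper to the drum and switch on the lamp while wearing UV glasses. The glowing patch should match your good band. Check for a shield or bracket clipping the beam while you're there.

The best fix is to light the full width, plus a centimeter or two each side, with an LED bar or overlapping spots at the same wavelength. Match your present intensity, ideally checking the center and edges with a radiometer. You could also mount the spot on the traverse so that it follows the jet, keeping it clear of the high voltage. Either way, shade the needle throughout its travel so it doesn't clog.

Moving the lamp back works only if you have power to spare, since a spot four times wider has about one sixteenth the intensity. Curing afterward won't restore fibers that have already merged.

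Before a full run, rinse edge and center pieces from a short one and compare their mass loss. In the meantime, limiting the traverse to the lit band will give you usable mats.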